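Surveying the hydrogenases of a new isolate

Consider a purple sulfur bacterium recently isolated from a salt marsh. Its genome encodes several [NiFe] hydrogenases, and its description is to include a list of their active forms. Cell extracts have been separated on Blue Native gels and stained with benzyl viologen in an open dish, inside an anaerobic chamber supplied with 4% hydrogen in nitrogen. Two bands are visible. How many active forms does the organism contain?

The telling detail is the open dish, which leaves the chamber gas as the only source of substrate. At room temperature, dissolved H2 is about 0.8 mM multiplied by its partial pressure in atmospheres, so 4% provides roughly 30 µM. Hydrogen also helps reactivate oxidized [NiFe] enzymes. Complexes tolerate a shortage unequally, and even a major one can remain invisible. Two bands are therefore a minimum.

For an inventory, run duplicate gels, chilled and anoxic. Inside the chamber, seal one in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush it with 100% H2 at a safely vented station and keep it under that gas. Photograph it without admitting air until no new bands appear. Stain the other under chamber gas, matching load, dye and time. Identify the active bands by mass spectrometry, with a deletion control if one exists.

The evidence for hidden forms is qualitative and comes from one enzyme, so let the paired gels show whether this isolate has any. Pure hydrogen reveals what can be active, while questions about activity in the marsh require lower pressures.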